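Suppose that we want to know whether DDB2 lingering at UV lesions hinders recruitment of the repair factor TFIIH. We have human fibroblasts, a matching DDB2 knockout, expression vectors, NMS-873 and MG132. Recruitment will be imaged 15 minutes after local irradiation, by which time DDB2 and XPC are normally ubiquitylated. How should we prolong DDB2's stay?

MG132 blocks DDB2's degradation but still lets it leave lesions, while NMS-873 would prolong its stay by stopping p97-dependent removal throughout the cell. Such a general blockade can trap a reusable signalling molecule, and so weaken other events that need a fresh supply of it.

Here that molecule is ubiquitin, and the other events include modification of XPC, which helps bring in TFIIH. Poor recruitment might be blamed entirely on lingering DDB2 when part of it reflects lost XPC ubiquitylation.

Prior inhibition of p97, like that of the proteasome, can suppress UV-induced ubiquitylation, probably through a shortage of free ubiquitin. DDB2 may thus be retained while less modified. Findings differ among laboratories, so check by blotting for DDB2 and XPC conjugates, with and without drug and UV.

For the main experiment, complement the knockout with DDB2 lacking its first 40 residues, alongside a wild-type rescue. This mutant has no detectable UV-induced ubiquitylation and stays roughly a third longer at damage. Confirm that it assembles its ligase complex and supports XPC ubiquitylation, then compare TFIIH recruitment between the two lines. Finally, add NMS-873 to the mutant cells. A further fall in TFIIH, with DDB2 unchanged, exposes an effect of the drug beyond DDB2 retention.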